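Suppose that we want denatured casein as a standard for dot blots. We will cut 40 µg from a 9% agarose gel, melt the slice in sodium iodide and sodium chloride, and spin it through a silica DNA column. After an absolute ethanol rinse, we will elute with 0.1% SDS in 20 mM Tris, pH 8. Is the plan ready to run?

Notice that the sample is heated, unprotected, before it is captured on a surface from which it must later be released. A molecule that changes while hot may still stick well, yet come off badly.

Here the melt supplies the heat and silica the surface. Protein treated this way apparently binds but resists elution, possibly because oxidation crosslinks it into aggregates. Our standard would probably hold far less casein than assumed, inflating every estimate read against it.

The plan therefore needs fresh β-mercaptoethanol or DTT, at about 1%, added before heating. Putting it only in the eluent is insufficient. Mix one volume of gel with ten of 7.5 M NaI and four of 3.75 M NaCl, giving 5 M and 1 M. Add the reductant, bring the pH just below 5, which modestly helps small proteins bind, and heat only until the slice dissolves.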